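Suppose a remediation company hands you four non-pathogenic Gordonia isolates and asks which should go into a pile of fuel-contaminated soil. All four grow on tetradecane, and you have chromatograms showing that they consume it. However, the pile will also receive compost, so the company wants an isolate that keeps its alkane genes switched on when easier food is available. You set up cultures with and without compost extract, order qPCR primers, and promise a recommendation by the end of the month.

Most of us would shake those cells with steel beads, and most of our tubes would then contain broken RNA or none at all. You could reject the best isolate simply because its extraction went badly.

We reach for force because the mycolic acid coat looks enzyme-proof. Yet lysozyme works very well if you use enough, so write this down: forty milligrams per millilitre, thirty-seven degrees, one hour. Use a hundred microlitres on roughly ten milligrams of cells, with no detergent. Why so much? Perhaps negatively charged surface polymers soak up the positively charged enzyme, although that idea is untested.

Next come the lysis buffer and silica column from your kit, and you can expect intact RNA almost every time. Please don't swap in TRIzol, which tends to fail even after digestion. Remove DNA with DNase, and run controls without reverse transcriptase.

The evidence behind this recipe is narrow, so look for two crisp ribosomal bands from each isolate. And if your recommendation hangs on a small difference, check it against cells stabilized at harvest.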